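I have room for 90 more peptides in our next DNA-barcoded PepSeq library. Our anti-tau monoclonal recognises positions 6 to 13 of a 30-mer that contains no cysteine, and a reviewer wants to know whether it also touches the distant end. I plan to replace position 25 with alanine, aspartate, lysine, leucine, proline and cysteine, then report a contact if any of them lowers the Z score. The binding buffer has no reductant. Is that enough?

That design could easily report a false contact. A single cysteine tends to depress PepSeq enrichment wherever it sits, so expect that variant to fall even if the antibody never touches position 25. Do not count on disulfide dimers to raise its signal. Your other five replacements have no predictable direction, although any one could land well above or below the parent.

Use the spare capacity to repeat all six replacements at eight other flanking positions, including some on each side of the epitope. Test all 19 replacements at position 25. Run these in triplicate with wild type, and make sure the library has plenty of nonbinders to define background.

Divide each variant's mean Z by that of wild type and group the ratios by introduced residue. The cysteine median estimates its general cost, which you should measure because it has been examined for few antibodies. The remaining ratios show ordinary context variation.

Call position 25 critical only if most replacements abolish binding. For a strongly enriched parent, a workable threshold is mean Z below 5 for at least 12 of the 19.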